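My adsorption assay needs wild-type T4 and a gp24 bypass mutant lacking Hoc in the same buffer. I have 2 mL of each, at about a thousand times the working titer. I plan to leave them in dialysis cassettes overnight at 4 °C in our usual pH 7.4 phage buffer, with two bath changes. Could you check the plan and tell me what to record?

Your plan is fine for both strains. Missing gp24 and Hoc together is a concern when phage are pumped through a filtration system, where they can lose infectivity. Your dialysis works by diffusion, without pumping or applied pressure, so there is no reason to switch to a column or run a flow pilot. Keep the bath cold and change it as planned. Record the volumes and titers before and after, and calculate recovery as final titer × final volume divided by initial titer × initial volume. Make your working dilutions from the new titers.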